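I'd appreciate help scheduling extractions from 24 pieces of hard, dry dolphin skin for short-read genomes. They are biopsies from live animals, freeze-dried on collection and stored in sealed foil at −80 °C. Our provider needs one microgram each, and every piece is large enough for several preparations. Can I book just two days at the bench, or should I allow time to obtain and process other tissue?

Running out of material is the common fear with biopsies, but you have spare tissue from each. Your samples do resemble a troublesome class: dried outer layers, which can look sound and yield well after weather has broken their molecules. Skin from mummified dolphins can give shorter DNA than deep muscle frozen at −20 °C, probably for that reason. The evidence varies by lab, so with those carcasses one should check both tissues.

Such damage requires time out in the elements after death. Your skin went straight from living animals into a freeze-dryer and then into cold, dark storage, so its dryness implies no weathering.

Book the two days. Start the digestions on the first afternoon and leave them overnight, then purify and do the normal submission checks on the second day. Skin is the only tissue you need to schedule.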